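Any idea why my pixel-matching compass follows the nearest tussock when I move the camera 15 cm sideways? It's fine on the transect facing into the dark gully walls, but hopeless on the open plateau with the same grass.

Most likely it's parallax, amplified by bright sky. A 15 cm sidestep shifts a tussock 50 cm away by about 17°, but a wall 10 m away by less than 1°. In the gully, grass contrasts little with the dark walls, which anchor the heading. On the plateau, grass against sky probably dominates the pixel differences, so the compass lines up the nearest silhouette.

First try setting sky pixels to zero in both images, keeping all other intensities. Check that your mask spares bright ground and actually reduces the contrast between sky and grass.

If it still fails, mask the tussock in both images of a failing pair and replot image difference against rotation. If the minimum returns to the true heading, there is usable background. If the curve goes flat or locks onto another tussock, there is too little.

With usable background, downweight the ground and nearby grass, and cap each pixel's contribution so that one object can't dominate. Raising the camera above the grass is simpler, unless you need an insect's viewpoint. Lock exposure and mask the sun too, since glare can wash out a faint horizon.

Without usable background, store references every 5 to 10 cm across the transect and take the best match, or add a sun or polarisation compass. If you're modelling an animal, keep any remaining failure as a result, because it predicts where celestial cues should matter most.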